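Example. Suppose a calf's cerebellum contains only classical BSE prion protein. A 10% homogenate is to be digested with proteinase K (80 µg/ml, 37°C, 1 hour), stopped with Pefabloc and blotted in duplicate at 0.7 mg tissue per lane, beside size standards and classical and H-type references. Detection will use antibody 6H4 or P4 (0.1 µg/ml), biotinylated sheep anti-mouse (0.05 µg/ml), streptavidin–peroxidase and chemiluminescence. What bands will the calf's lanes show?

I'm dealing with a method developed for ruminant brain, usually brainstem. It relies on normal prion protein being digested while the abnormal core survives with its antibody epitope. Cerebellum may contain less abnormal protein than the obex, but that should affect intensity without changing the basic pattern.

The detection also assumes that the tissue won't bind the reagents directly. Brain does contain biotinylated carboxylases, which streptavidin can reveal at roughly 75 and 130 kDa. To mimic a new prion form, though, they would have to leave abundant biotin-bearing fragments below about 30 kDa after an hour in 80 µg/ml proteinase K. I'd expect these ordinary proteins to be largely destroyed. Appreciable binding of such dilute anti-mouse antibody to digested bovine immunoglobulin also seems unlikely. A lane without primary antibody would settle any unexpected band.

What about the epitopes? The 6H4 site lies around residues 144–152 in conventional numbering, well inside the resistant core. P4 binds near the N-terminal cleavage boundary, and its site is largely removed from classical BSE but retained in H-type.

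With 6H4, I therefore expect three bands in the calf's duplicate lanes: a dominant diglycosylated band at roughly 28 kDa, a weaker monoglycosylated band at roughly 22–23 kDa and a faint unglycosylated band at roughly 18–19 kDa. They should align with the classical reference and run slightly below H-type, with no extra band. With P4, the calf's lanes and the classical reference should be blank or very faint, while H-type stains clearly.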